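On minimal CaCO₃ agar, glucose suppresses carbonate dissolution by many cave Streptomyces. Most strains form clear halos without added sugar, but only about a third as many do so with 5 g/l glucose. Adding glucose to every plate to encourage acid production can therefore make a screen miss most dissolvers.

**Which plate should I use?**

Spot isolates on minimal agar with 2 g/l CaCO₃ and no added sugar, and read halos after 4 weeks at 28°C. Some strains remain negative, and halos are only a visual indicator of dissolution.

One standard base contains 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O and 10 g agar per litre, although the effect is unconfirmed with this particular nitrogen source.

**Does glucose always suppress clearing?**

No. Some strains still clear minimal agar containing glucose. On 1:100 nutrient agar with 2.5 g/l CaCO₃, the effect reverses: about a quarter of strains form halos with 2 g/l glucose, and none do without it. The base medium is the likely reason, although the recipes also differ in glucose and carbonate content. Sugar-free minimal agar still detects far more dissolvers.

**Does clearing without sugar mean that cells feed on carbonate?**

That is possible but unproven. Cells could instead live on agar, carried-over nutrients or asparagine, and release acids or calcium chelators whose production glucose represses. The screening advice is the same either way.

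**Will this hold for my isolates?**

The pattern holds among diverse Streptomyces from moonmilk, a soft carbonate deposit, in at least one cave. Halos do not establish that a strain dissolves rock in nature. With other genera, habitats or sugars, allow for suppression and start with the sugar-free plate.

**Do I need a glucose plate too?**

About one strain in ten clears carbonate only with glucose, so use both plates if you cannot afford to miss these.

Otherwise, spot about a dozen isolates in duplicate on the minimal agar with and without 5 g/l glucose, beside uninoculated plates. Score growth and halos separately after 4 weeks at 28°C. If neither plate clears, check growth and the nitrogen source before recording negatives. If some strains clear only with glucose, include that plate in the full screen. If the sugar-free plate gives halos and glucose reveals no extra dissolvers, screen on sugar-free minimal agar alone.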